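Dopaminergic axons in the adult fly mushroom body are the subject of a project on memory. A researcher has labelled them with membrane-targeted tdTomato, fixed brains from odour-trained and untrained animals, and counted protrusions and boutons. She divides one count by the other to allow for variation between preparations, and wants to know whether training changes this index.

Let a living terminal have F filopodia and B boutons. If fixation retains fractions p and q respectively, then

measured index = (p/q) × (F/B).

Dividing by boutons corrects the damage only when p equals q. In adult s-LNv clock terminals it does not: boutons and overall shape persist, whereas their plentiful slender filopodia are lost. With q near one, the index carries the entire loss. Whether dopaminergic axons behave likewise does not follow from that evidence, so p has to be measured.

That requires F, which must come from unfixed tissue. Dissect a brain in physiological saline, immobilise it, and promptly record native tdTomato at low illumination. Then fix it, relocate the same terminals, and compute

p = filopodia after fixation/filopodia before fixation.

Repeat across trained and untrained brains, because unequal retention could create or hide an apparent training effect. Unless p is near one in both, use only the fresh counts, scored blind with one value per brain. Finally, F/B may depend on the membrane label and on temperature, so keep reporter, dosage and temperature identical throughout.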